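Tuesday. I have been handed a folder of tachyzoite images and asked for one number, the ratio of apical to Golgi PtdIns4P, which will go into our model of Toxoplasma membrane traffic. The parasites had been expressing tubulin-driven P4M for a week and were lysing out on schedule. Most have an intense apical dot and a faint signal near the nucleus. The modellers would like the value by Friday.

I could integrate both regions and divide, but would that dot exist without P4M? Such a tight binder, expressed this strongly, can pile up small vesicles of dense granule cargo. After a week I should expect that in most vacuoles. My ratio would inflate the apical pool and shortchange the Golgi. Timely lysis is no reassurance, because affected parasites grow normally.

So I first need GRA3 staining of this line beside probe-free parasites. I will hide the probe channel and call granules dispersed, clustered or absent, covering at least 50 vacuoles per group in each of three replicates. If cargo collects at the dot but stays scattered in controls, we made the dot.

Next I need new images with GOLPH3 or faint P4M, plus TgSORTLR to locate the trans-Golgi. I will sort cells by total fluorescence and keep the range where granules look like the controls.

Even those images will establish only where the pools are. I will tell the modellers that Golgi and post-Golgi pools are reasonable, but their ratio must remain an unknown.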